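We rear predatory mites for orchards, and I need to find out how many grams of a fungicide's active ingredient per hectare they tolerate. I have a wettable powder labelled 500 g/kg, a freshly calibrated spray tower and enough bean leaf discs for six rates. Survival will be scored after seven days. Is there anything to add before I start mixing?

Have three portions of the powder assayed by validated chromatography against a certified standard, and mix from that result. Actual content can miss the label by a tenth, and occasionally by a quarter or more, although evidence on frequency is limited. Tower calibration cannot detect this, and weak powder would make your mites look more tolerant than they are. Also analyse each stirred suspension at loading, and weigh deposits before, during and after spraying. Then plot survival against delivered g/ha, which is measured concentration (g/L) multiplied by measured deposit (L/ha).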